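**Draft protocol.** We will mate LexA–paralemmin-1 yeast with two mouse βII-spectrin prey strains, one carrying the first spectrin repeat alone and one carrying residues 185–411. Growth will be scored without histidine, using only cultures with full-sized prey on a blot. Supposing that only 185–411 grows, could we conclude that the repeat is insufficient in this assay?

**Comments.** Missing protein is the usual worry, but your blot covers that.

A blank from a neatly bounded fragment can also mean that it carries its own inhibitor. Likewise, a mutated enhancer can stay silent until a repressor's sites are removed as well. In spectrin, the first helix of the second calponin-homology domain suppresses paralemmin-1 binding, probably by masking, so preys containing that domain need an internal cut.

That requires the helix to be present, and your repeat contains none of that domain. The ordinary reading holds.

1. Run both preys as drafted, with empty-vector controls.
2. Confirm that growth with 185–411 depends on the bait.
3. If the repeat stays blank, report that it alone gives no detectable interaction.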